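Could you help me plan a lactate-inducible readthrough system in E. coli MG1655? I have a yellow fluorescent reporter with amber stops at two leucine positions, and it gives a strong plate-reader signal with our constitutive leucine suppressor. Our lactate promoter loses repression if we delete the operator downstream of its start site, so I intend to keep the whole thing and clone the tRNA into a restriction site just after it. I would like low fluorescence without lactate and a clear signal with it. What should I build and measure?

Change the junction before you clone. Your design would put operator RNA and a restriction scar on the tRNA's 5′ end. Although RNase P removes natural leaders, an extension like this can destroy suppressor activity, leaving your reporter near background even with lactate.

1. Preserve the operator positions, since repression depends on them.
2. Add a self-cleaving hammerhead ribozyme after the downstream operator. It can work with extra RNA ahead of it.
3. Fuse the mature tRNA so that the cut lands immediately before its first nucleotide. This is the critical step, so use seamless assembly or synthesis and drop the restriction site. Design the ribozyme's 5′ arm to complement the first several tRNA bases.
4. Close the cassette with a processable 3′ trailer and a terminator.
5. Read fluorescence per optical density, with and without lactate, for this cassette, a ribozyme-free version and a catalytically dead version. Include your constitutive suppressor and reporter-free cells. Rescue by the active ribozyme alone indicates that cleavage is required. These controls matter because the approach has little evidence across different promoters and tRNAs. A native tRNA leader remains an untested substitute.
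6. Once suppression works, put the reporter under the same lactate regulator. Controlling only the tRNA may give just a twofold or so response, whereas controlling both can give tens of fold.
7. Try one, two and three amber stops beside a stop-free reporter. MG1655 has release factor 1, so expect severalfold lower leak and about half the induced signal. If you need tighter control, try about ten ambers, or one opal with a matching suppressor, accepting the loss of most output.
8. Divide the control's uninduced signal by each variant's to get leak reduction. Divide each variant's induced signal by the control's to get retention. Take the fewest stops that satisfy your leak limit. If uninduced readings match reporter-free cells, you will need a more sensitive assay to see further improvement.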